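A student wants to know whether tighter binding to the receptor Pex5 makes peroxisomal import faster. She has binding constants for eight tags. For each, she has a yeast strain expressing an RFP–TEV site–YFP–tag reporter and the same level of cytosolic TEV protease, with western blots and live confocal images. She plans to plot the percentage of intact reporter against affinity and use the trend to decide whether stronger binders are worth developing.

Would a flat plot show that affinity is irrelevant?

No. Protease probably accompanies its substrate into peroxisomes and continues cleaving, although this is unproven. Blots can thus obscure tenfold import differences.

What should she measure instead?

She should measure RFP location, which later cleavage leaves unchanged. Using YFP to find peroxisomes, she obtains B, the background-corrected ratio of mean peroxisomal to mean cytosolic RFP brightness.

What belongs on the plot?

She should plot the imported fraction, Bv/(Bv + 1 − v), against affinity, with peroxisomal volume share v ≈ 0.0085. Higher fractions indicate faster import.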